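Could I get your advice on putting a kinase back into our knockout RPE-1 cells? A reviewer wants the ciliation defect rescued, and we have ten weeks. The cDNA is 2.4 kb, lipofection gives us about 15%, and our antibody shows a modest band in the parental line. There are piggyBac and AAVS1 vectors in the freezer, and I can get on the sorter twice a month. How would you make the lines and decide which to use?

I'd make piggyBac pools, since AAVS1 targeting is slower and mainly worthwhile if you need defined copy number. Clone untagged wild-type and kinase-dead cDNAs behind a modest promoter such as PGK, with IRES-GFP, and include an empty vector. Make them guide-resistant if Cas9 persists.

Allow two weeks for cloning, then lipofect at about 3:1 transposon to transposase. Your 15% is plenty. Sort 10 to 14 days later, once transient expression fades, into low and medium GFP pools, and book the following slot as backup. Sorting also sidesteps hTERT RPE-1's frequent puromycin resistance.

Choose pools closest to parental expression by western before scoring cilia, because excess kinase can itself disturb ciliation. Around week seven, start three independent experiments alongside parental cells, with 24 to 48 hours of serum starvation and blinded scoring.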